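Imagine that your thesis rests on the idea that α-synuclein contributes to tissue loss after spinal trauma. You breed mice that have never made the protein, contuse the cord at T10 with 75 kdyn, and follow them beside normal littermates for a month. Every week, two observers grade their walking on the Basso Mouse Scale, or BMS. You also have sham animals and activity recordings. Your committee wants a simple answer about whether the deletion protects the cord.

The recovery curve alone could give them the opposite of the truth. Such mutants can finish roughly two points lower even with more axons spared. The likely reason is a dopamine weakness that stays compensated until injury. Shams never expose it, and a mouse can stay active while stepping badly.

Your instinct may be to keep dopaminergic drugs away from these animals. Instead, use one as a probe. At one and two weeks, score both genotypes, give 1 mg/kg of intraperitoneal SKF-81297, and let the same blinded observers score again after 15 minutes. This drug stimulates D1/D5 receptors directly, so it needs no dopamine release. Subtract the first score from the second and compare genotypes, ideally against randomized vehicle groups.

If only the mutants improve, briefly and without spending more time moving, their circuits probably survived but lacked drive. The evidence here is slim, and controls may have less room to improve, so consider including some with equally low scores. Plot only drug-free scores as recovery, and answer the protection question with axon and neuron counts.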